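Room air holds about 0.04% carbon dioxide, and living tissue about 5%. A drug that blocks unsaturated fatty acid synthesis can seem useless against the yeast Cryptococcus in air, yet inhibit it at the tissue level, possibly because the gas remodels its membranes.

Steroid-treated zebrafish larvae can likewise show intact muscle until warming sets them swimming, whereupon fibres detach. At rest they probably pull too gently to tear anything. Both routine tests omit the circumstance that exposes a weakness.

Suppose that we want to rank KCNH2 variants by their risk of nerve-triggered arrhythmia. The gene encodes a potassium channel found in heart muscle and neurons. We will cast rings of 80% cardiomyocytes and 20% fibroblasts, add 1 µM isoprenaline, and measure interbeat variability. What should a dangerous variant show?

Here too, part of the real setting is missing, and any defect that depends on it will be underrated. Nerve firing corresponds to the carbon dioxide or the swimming. KCNH2 variants can make sympathetic neurons hyperactive, and a bath agonist bypasses them, so a dangerous variant may rank as harmless. Isoprenaline can even steady mutant tissue whose own neurons provoke irregularity that resists propranolol.

Base the ranking on innervated rings. Fuse a day-40 sympathetic organoid carrying the same variant to each four-week ring, and culture for six weeks. Record a baseline, add 100 nM atropine to block cholinergic effects, and then fire the neurons with 30 µM nicotine. Compare variability in the first 30 seconds with baseline and with all-control tissues.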